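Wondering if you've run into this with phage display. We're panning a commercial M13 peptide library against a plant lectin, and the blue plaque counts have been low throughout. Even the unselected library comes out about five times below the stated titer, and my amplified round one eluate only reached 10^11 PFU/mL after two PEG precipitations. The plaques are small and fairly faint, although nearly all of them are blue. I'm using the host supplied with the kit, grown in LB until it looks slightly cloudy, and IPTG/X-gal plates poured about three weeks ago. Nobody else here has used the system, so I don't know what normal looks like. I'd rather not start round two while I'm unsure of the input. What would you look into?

I'd look at the host first, since low counts even from the unselected library suggest poor plating. M13 needs the F pilus, and cells grown without selection can lose it. Assuming your strain is ER2738, streak it on tetracycline, grow a fresh colony at 37 °C with vigorous shaking, and titer at a measured OD600 of about 0.5. Slightly cloudy may be too early.

Next, suspect the plates, because X-gal deteriorates with light and age. Pour fresh ones and keep the top agar around 45 to 50 °C. M13 plaques are naturally smallish and turbid, but should be clearly blue overnight. Titer the library with old and new cultures on old and new plates to separate these causes in one experiment. If neither helps, check your top agar against the kit recipe, since extra agar or swapping in agarose makes a firmer gel that can shrink plaques and lower counts. Softer overlays don't necessarily help every phage, but you can check by plating in 0.3% ordinary agar alongside yours.

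Amplified eluates usually reach about 10^13 PFU/mL, so a fivefold undercount wouldn't explain your whole shortfall. Reamplify leftover eluate in 20 mL of a 1:100 diluted overnight culture, shaking hard in a 250 mL flask for 4.5 to 5 hours. Precipitate overnight at 4 °C with one sixth volume of 20% PEG 8000/2.5 M NaCl. Titer before and after to catch losses, as the pellet is easily missed.

Aim for about 10^11 PFU going into round two. If no eluate remains, reamplify your current stock, accepting some extra growth bias. Nearly all blue is reassuring, as it argues against substantial wild-type contamination.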